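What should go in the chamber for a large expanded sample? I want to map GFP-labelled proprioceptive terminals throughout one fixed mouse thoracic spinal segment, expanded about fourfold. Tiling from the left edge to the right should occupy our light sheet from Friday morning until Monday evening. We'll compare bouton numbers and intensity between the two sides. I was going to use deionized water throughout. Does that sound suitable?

Add 1% (w/w) EDTP, commonly called Quadrol, to both the water you expand in and the water you image in. With water alone, GFP in expanded mouse spinal cord dims as the days pass. Monday's side would look weaker than Friday's, and you could read that as asymmetric input. With EDTP, fading is visibly reduced and signal appears to hold for a three- to four-day acquisition.

Here is how to set it up.

1. Weigh out 1 part EDTP to 99 parts deionized water and mix thoroughly. Make enough for all the washes and the chamber.

2. Expand the gel in this mixture, using it at each change.

3. Determine the final tissue size, expansion factor and refractive index under these conditions. Values from your water-only protocol may not apply.

4. Mount the sample and fill the chamber with the same mixture.

5. Choose the gentlest illumination that shows the boutons clearly. The protection is partial, so extra light still costs you signal.

That is all you need for GFP in this preparation. Anyone adapting it to another organ, label or recipe should find out whether it helps there before committing a specimen. Place adjacent slices in fresh medium, with 1% EDTP in one set and none in the other. Record chosen fields after an hour, then record them again with unchanged settings after a full run's time and illumination. For each, calculate final signal divided by one-hour signal. The wait matters because EDTP can raise brightness on its own, by roughly 40% within an hour for GFP in cleared mouse brain slices. Adopt it if the treated fraction is higher. If it isn't, shorten the run or reduce the light, retaining EDTP only if added brightness lets you turn exposure down.

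For your thoracic segment, start using 1% EDTP at the first expansion wash and stay in it through Monday's last tile.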